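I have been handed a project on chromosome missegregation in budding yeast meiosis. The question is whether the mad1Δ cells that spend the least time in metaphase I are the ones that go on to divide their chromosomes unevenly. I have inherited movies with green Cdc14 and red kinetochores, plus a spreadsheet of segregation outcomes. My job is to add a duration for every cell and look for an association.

Ordinarily I would end metaphase at Cdc14 release, but in mad1Δ that often happens before the kinetochores even split. My apparently fastest cells might simply be early releasers. Dropping negative durations would make matters worse by selecting against affected cells.

So I need new movies, with outcomes scored afresh, using Rec8-GFP and Mtw1-tdTomato in mutant and wild type. I will place anaphase at the first sharp, persistent drop in bulk Rec8, disregarding what stays near centromeres. Pilot movies will let me match the threshold to poleward separation in both genotypes before fixing it.

Each cell also needs two columns: reclustering to splitting, and splitting to Rec8 loss. Losing Mad1 stretches the first while compressing the second, so the total could obscure an association. I will compare each with segregation outcome.

The old movies can still show how common the reversal is here, if I plot release time minus splitting time. Its mechanism is unsettled, so I will not assume that it causes missegregation.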